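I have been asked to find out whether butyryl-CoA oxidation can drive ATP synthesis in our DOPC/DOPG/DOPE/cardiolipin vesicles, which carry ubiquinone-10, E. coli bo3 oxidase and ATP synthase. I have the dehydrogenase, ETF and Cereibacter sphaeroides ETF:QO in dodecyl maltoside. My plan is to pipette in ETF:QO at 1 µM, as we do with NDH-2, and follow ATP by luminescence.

On reflection, I can't copy the NDH-2 routine. That enzyme works at 1 µM, but ETF:QO added to finished vesicles impairs ATP synthesis from about 0.5 µM, even while it transfers electrons. It must go in before the detergent comes out.

I'll treat 400 µL of liposomes (10 mg/mL) with 0.5% sodium cholate for 10 minutes on ice, then add 207 µg ATP synthase, 35 µg bo3 oxidase and 119 µg ETF:QO, in order. After 15 minutes at 4 °C in 500 µL, I'll desalt cold, pellet (100,000 × g, one hour) and resuspend in 200 µL.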